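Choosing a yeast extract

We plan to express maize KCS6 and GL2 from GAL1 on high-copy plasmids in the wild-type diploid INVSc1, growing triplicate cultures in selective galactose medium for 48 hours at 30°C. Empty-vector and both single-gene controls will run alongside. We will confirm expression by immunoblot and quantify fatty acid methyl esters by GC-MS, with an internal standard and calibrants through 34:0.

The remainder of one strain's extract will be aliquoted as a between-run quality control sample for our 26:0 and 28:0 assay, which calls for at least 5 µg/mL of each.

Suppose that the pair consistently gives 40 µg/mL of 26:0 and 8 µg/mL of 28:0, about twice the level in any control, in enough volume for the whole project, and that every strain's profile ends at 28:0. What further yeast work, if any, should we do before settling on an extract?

Your assay needs at least 5 µg/mL of each analyte, and the pair gives eight times that for 26:0 and 1.6 times that for 28:0. The controls, at about half those levels, would fall just short on 28:0. That leaves one strain that qualifies, and you already have enough of its extract.

The profile ending at 28:0 might give you pause if you expected GL2 to help KCS6 make longer chains. With calibrants through 34:0, it is unlikely that the chromatography is simply missing abundant longer products. Their absence could matter for a study of what GL2 does, but your quality control sample only has to contain the two compounds you measure. Likewise, the wild-type host makes its own 26:0, so some of the signal will owe nothing to the maize proteins. The molecule behaves identically in the assay whichever elongase made it.

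You could try inducing for longer than 48 hours to widen the margin on 28:0, though I would expect diminishing returns as the galactose runs down and growth stops. Even a real gain would buy little. At an illustrative assay variation of 10%, a sample at 8 µg/mL sits nearly four standard deviations above your minimum. Variable plasmid copy number would be a concern if you had to keep remaking the material, but your cultures agree, and one batch covers the project.

What could still mislead you is a difference between aliquots, which would look like variation between runs. These saturated chains are not prone to oxidation, but they can come out of solution in the cold, and solvent loss will raise their concentration. Both are matters of handling.

I am confident that no further yeast work is needed, so use the KCS6 plus GL2 extract. Pool it into one well-mixed lot before dispensing into tightly sealed vials, and make sure each aliquot is fully redissolved before use.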